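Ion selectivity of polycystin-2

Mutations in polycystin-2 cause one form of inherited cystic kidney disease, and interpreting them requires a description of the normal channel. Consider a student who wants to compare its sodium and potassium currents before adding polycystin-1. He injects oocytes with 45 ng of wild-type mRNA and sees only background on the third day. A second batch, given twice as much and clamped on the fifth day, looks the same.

The missing ingredient is probably time. Unaccompanied wild-type polycystin-2 can become measurable about a week after injection, possibly because it accumulates slowly at the surface. The student should keep the 90 ng dose, wait until day 7, and clamp water-injected siblings in the same session. Those controls also let him test a schedule that comes from just one laboratory.

Switching to the gain-of-function mutant F604P would compromise his later work. Its differences extend to regulation, since polycystin-1 can diminish its inward current while enhancing that of the normal channel.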